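Microbiologists tend to assume that a pale colony on Congo red agar makes little polysaccharide. But the dye can inhibit mutants with fragile envelopes, leaving less growth to take up colour. Counting colonies with and without dye exposes the problem.

Neuroscientists likewise trust pipette recordings to count connections between neurons. In rat hippocampal slices these can miss many, possibly because nucleotides escaping from the pipette suppress transmission. Each method exposes living material to something that may depress the activity being scored.

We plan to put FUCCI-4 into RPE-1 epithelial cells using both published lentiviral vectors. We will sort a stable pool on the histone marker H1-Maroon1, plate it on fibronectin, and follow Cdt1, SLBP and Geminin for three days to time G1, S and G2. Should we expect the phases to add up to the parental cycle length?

Here the added material is a linker histone, and what it touches is chromatin that has to replicate. As with dye and pipette, no measured cell escapes exposure. Stable H1-Maroon1 can impair proliferation in U2OS, by an unproven mechanism, so the total might run long and be mistaken for native timing. In RPE-1 this is only a suspicion, which a growth comparison of parental, three-colour and four-colour cells should settle. Unlike a dye, an integrated marker can't be left out on the day, so decide before building the line.

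1. Delete H1-Maroon1 before packaging, by EcoRI digestion and religation after checking the map. The other reporters suffice for interphase.
2. Give each vector its own resistance marker, and set drug doses from RPE-1 kill curves.
3. Keep the brightest Cdt1/SLBP cells out of the G1 gate. In U2OS they are often quiescent or senescent, so locate the boundary here by staining for low Ki67 and high p21.
4. Confirm parental growth rates before reporting durations.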